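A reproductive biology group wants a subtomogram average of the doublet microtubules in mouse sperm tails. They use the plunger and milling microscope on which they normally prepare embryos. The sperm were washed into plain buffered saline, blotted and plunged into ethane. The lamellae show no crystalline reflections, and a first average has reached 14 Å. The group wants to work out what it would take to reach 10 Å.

These sperm were frozen in plain saline. To see why that matters, start from image formation.

Contrast depends on the difference in scattering density between protein and solvent. Cryoprotectant narrows that difference, so particles align less accurately. Smaller specimens also cool faster and need less protection. The best dose is therefore the lowest that vitrifies reliably. For isolated 6/8-cell mouse blastomeres, that means 2.33% each of DMSO and ethylene glycol, since 1.75% is insufficient and the whole-embryo 7.5% wastes contrast.

Here the dose is already zero and the ice is vitreous. Keep the preparation and collect more data.

To find how much, note that signal power at resolution d decays as exp(−B/2d²), while averaging N particles improves the signal-to-noise power ratio N-fold. At the resolution limit their product is constant, giving:

1/d² = (2/B) ln N + constant.

Refine subsets of several sizes and obtain B from the slope. Moving from 14 Å to 10 Å requires multiplying the particle count by about exp[(B/2)(1/100 − 1/196)].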